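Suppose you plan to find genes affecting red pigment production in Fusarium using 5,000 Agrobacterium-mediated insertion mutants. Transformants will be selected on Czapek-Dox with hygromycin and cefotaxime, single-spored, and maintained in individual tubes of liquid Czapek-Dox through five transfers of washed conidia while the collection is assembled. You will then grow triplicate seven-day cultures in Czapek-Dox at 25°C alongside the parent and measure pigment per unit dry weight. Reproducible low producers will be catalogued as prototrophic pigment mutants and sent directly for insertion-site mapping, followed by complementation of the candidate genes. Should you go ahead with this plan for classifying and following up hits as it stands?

My first concern is whether a nutritional defect could pass as a pigment defect. Czapek-Dox supplies sucrose, nitrate and salts, so it selects for prototrophy throughout. An auxotroph might initially survive on conidial reserves, agar impurities or nutrients from Agrobacterium and neighbouring colonies. It would not plausibly persist through single-sporing and five transfers of washed conidia in its own tube. A separate minimal-medium test would repeat what I have already done.

A leaky mutant could persist, and slow nitrate use could alter both nitrogen status and culture pH, which regulate Fusarium pigments. However, I will have dry weights to reveal poor growers, and normalization prevents low biomass alone from counting as low production. An indirect regulator would still fit my search for genes affecting pigment, since the label does not claim a biosynthetic role.

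Hygromycin stress could alter secondary metabolism, and cefotaxime or surviving bacteria might have effects too. But the antibiotics are used at selection, and the subsequent isolation and washes should leave negligible carryover. Mutants and parent are then assayed in the same drug-free medium. A general effect of the resistance cassette would shift the whole collection and be obvious among 5,000 strains.

The transfers themselves favour good conidiators and give spontaneous pale variants a chance to arise. Losing nonconidiating mutants narrows the screen without invalidating the hits I recover. A stable spontaneous variant, or an unlinked lesion from transformation, would reproduce in triplicate and could cost me some mapping effort. It would still be a pigment mutant, though, and would fail complementation with the gene at the insertion site, so the planned follow-up catches the error before I assign a gene.

I see little risk of misclassifying auxotrophs, and the risk of blaming the wrong gene is already covered. I would go ahead as planned.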